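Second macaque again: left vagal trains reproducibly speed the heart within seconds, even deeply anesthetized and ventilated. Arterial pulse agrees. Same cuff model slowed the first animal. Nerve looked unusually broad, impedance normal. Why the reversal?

Most likely the cuff also encloses the sympathetic trunk. In rhesus macaques it usually runs alongside the vagus and sometimes merges with it, which fits your broad nerve. Impedance wouldn't reveal that. Next is an afferent reflex, though deep anesthesia makes that less likely. Check for atropine or glycopyrrolate too, which would block slowing and unmask acceleration.

Start with a current sweep in both polarities, monitoring pressure. Left pupil dilation or lid retraction suggests trunk recruitment, although their absence doesn't exclude a cardiac branch. Acceleration that builds and fades slowly is also sympathetic, whereas vagal slowing starts within a beat or two.

If the nerve is accessible, apply lidocaine cranial to the cuff, off the contacts. Acceleration that survives is direct. If it disappears, it's probably reflex, so put the cathode caudal and raise the current gradually.

If it's direct, trace the trunk under magnification and dissect it away. If they're fused, delicately open the shared epineurium and separate them, sparing the fascicles, then recuff with the trunk outside every coil. Failing that, try another level or a multicontact cuff.

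Retest after the lidocaine wears off, with the animal breathing spontaneously on propofol. Step up from 0.2 mA at 30 Hz and 100 microseconds per phase, using 30 second trains and rests, because breathing slows late. Look for laryngeal twitch and a reproducible respiratory rate fall exceeding 20%, typically near 1 mA. Heart rate may barely drop, so don't chase bradycardia. Losing the tachycardia supports the diagnosis, though sympathetic fibers can remain within the vagus.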